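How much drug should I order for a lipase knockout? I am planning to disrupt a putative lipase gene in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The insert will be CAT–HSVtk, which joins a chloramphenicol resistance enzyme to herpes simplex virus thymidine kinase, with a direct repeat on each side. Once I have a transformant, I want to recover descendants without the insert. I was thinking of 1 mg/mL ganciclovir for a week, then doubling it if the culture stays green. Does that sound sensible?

Order 5-fluoro-2′-deoxyuridine (5-FdU) and use it at 10 µg/mL in place of ganciclovir. Ha1 cells with CAT–HSVtk grow only slightly more slowly in ganciclovir, even at your doubled dose of 2 mg/mL, so you would be picking through a culture still full of the insert. The reason for that has not been pinned down. In the same cells, 5-FdU kills most marker carriers within a week, while wild type survives.

Put 1 mL of MA medium, pH 2.0, with the 5-FdU into a well of a 24-well plate. Leave out chloramphenicol, because the cells you want will have lost their resistance. Inoculate to an OD750 of 0.2 and incubate without shaking at 42 °C, with 2% CO₂ and continuous light at 30 µmol photons m⁻² s⁻¹.

You will also need longer than a week. The well can look hopeless at first, but keep it, because marker-free cells grow out at around 3 weeks. Surviving the drug is not proof of excision, so isolate clones then and keep those in which PCR shows the insert is gone.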